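It seems safe to assume that buffer does nothing to washed red cells. Yet some burst in it, while added protein can protect them, probably by coating surfaces. Subtracting the buffer reading can therefore conceal a test protein's ability to lyse cells.

Likewise, bare steel can sharply reduce recoverable virus during long wet contact, so an effective antiviral coating scores poorly against it. Inert plastic reveals the difference. In both cases, the control produces the very outcome being sought.

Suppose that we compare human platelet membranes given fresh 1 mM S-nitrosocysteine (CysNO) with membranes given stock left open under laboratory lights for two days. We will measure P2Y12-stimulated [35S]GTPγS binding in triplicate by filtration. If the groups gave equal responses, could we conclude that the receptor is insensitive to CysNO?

Two treated groups can agree because neither changed or because both did. Old stock stands where the buffer and steel stood, and if it inhibits, a sensitive receptor could be dismissed.

Equality would settle nothing. Such aged CysNO almost eliminates receptor responses in rat brain sections, probably through decomposition products. Platelet membranes need checking:

1. Add untreated and pH-matched vehicle groups, each with basal tubes.
2. Compare fresh and aged stocks separately with these. Accept aged stock as a control only if it proves inactive.
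3. Test whether 1 mM dithiothreitol reverses any fresh-donor effect.
4. Seek the same effect with fresh S-nitrosoglutathione.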